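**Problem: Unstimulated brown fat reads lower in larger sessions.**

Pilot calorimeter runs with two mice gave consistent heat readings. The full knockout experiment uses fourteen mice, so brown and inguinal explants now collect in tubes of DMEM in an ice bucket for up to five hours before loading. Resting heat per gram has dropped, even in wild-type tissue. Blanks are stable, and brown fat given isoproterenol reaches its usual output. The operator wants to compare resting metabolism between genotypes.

**Likely cause.** Hours of chilling depress basal heat in both depots. The ice was meant to prevent rundown, but these explants can spend up to six hours in nutrient medium at 37 °C with no detectable loss.

**Why the usual reassurances fail.** Chilled brown fat can still reach its full stimulated output, so the isoproterenol result does not vouch for the baseline. Switching to cold BIOPS will not help either: expect brown fat to give only about half its basal heat, even after equilibrating in warm DMEM. The reason is unsettled, though resting output probably needs signaling and fuel as well as intact mitochondria.

**Remedy.** Rerun the comparison without the ice bucket.

1. Before dissecting, bring high-glucose DMEM containing HEPES, stabilized glutamine and 1% bovine serum albumin to 37 °C.
2. Spread the genotypes evenly through the dissection order. Cut roughly 4–22 mg of brown fat and 40–175 mg of inguinal fat, always from the same inguinal region.
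3. Submerge each piece straight away, maintain 37 °C and load within six hours.
4. Weigh the pieces and make each vial up to 200 µL with assay DMEM, counting 1 mg as 1 µL. A 15 mg piece takes 185 µL. Equal fills keep oxygen availability comparable.
5. Add any agonist immediately before sealing, then wait about 45 minutes.
6. Subtract medium-only blanks and compare heat per gram over the same interval, before any cumulative curve levels off. Watch inguinal fat especially.

**Confirming the fix.** Run the morning's first wild-type explants beside wild-type explants cut just before loading. For each depot, divide held basal heat per gram by the fresh value and report a confidence interval. A narrow interval around one supports the hold. This check matters because warm holding rests on few samples. Do not compromise on room temperature, which is untested.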